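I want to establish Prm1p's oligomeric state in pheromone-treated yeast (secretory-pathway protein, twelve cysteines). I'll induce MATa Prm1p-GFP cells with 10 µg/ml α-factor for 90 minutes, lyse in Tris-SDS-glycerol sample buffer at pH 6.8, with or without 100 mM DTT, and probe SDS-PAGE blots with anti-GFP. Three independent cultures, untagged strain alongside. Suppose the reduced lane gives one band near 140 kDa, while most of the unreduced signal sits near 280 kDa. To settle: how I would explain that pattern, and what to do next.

The pattern indicates that most Prm1p is in a disulfide-linked complex, most likely a homodimer. The species survives SDS, collapses with DTT and has twice the apparent monomer mass. Blank untagged lanes would confirm that both bands are Prm1p-GFP.

Could the bond have formed during lysis? That is unlikely to explain this result. SDS separates and dilutes the subunits, and at pH 6.8 only a few percent of typical thiols are in the reactive thiolate form. Chance oxidation among thousands of denatured proteins should give smears or mixed products, whereas most of this signal is in one band. Disulfides are also expected in a protein that folds in the ER. Including about 20 mM N-ethylmaleimide at harvest in the next preparation is an easy confirmation.

Next, identify the partner, since another protein of similar size would give the same shift. Co-express GFP-tagged and HA-tagged Prm1p, immunoprecipitate GFP after denaturing without reductant, and blot for HA. An HA band at the dimer position that drops to monomer with DTT would establish a covalent homodimer. Then map the linkage with cysteine-to-serine substitutions.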